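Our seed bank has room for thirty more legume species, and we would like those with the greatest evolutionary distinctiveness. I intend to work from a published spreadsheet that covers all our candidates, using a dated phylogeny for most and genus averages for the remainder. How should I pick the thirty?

Separate the genus averages from the tree-derived scores before sorting, or imputation error could decide your collection. Such averages tend to run high in vertebrates, but labs' results differ, so check legumes directly, including low-ranked candidates.

On dated trees containing every species, built from the best-sampled phylogeny, sum each branch's length divided by its number of descendant species from root to tip. Compare the medians with both kinds of published score, and bank the highest thirty. If recalculation is impossible, seek independent divergence dates and mark undecided candidates as unresolved.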